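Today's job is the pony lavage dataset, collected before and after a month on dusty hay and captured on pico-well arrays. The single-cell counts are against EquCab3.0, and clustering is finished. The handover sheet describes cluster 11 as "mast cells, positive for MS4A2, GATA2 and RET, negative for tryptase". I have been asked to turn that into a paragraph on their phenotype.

A missing protease beside an unexpected kinase makes me suspect the label. EquCab3.0 appears to list tryptase as RET, so blaming dropout could leave me describing a phenotype that does not exist. I will check RET's fold-change rank in cluster 11, then align its protein from our reference with human tryptases. Strong homology, the catalytic histidine, aspartate and serine, and about 275 residues instead of 1,100 would persuade me. Only then will I write "tryptase (annotated as RET)", without claiming which tryptase gene it is.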